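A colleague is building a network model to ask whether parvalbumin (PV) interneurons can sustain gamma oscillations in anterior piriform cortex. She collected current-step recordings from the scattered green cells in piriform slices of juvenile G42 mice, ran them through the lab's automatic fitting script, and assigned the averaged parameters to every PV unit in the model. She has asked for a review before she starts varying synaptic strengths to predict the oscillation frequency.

Recordings like these come from whichever neurons happen to express the transgene, and that population can change between regions. Scattered labeling may therefore mean a different cell type. Although G42 cells are fast-spiking in neocortex, in piriform they adapt strongly, with resistance near 450 MΩ, 1.0 ms spikes and a ceiling around 70 Hz. Their time constant is about 20 ms, against about 5 ms for local PV-Cre cells. Her model's inhibitory units would be too slow and too easily recruited, undermining any gamma prediction.

She should postpone the simulations and refit using piriform PV-Cre recordings. To establish what she already has, she should compare GFP distribution with PV staining and check that neocortical green cells in the same slices fire fast. She should then z-score the passive and firing properties of both piriform groups and apply Ward's clustering. A separate G42 cluster cannot stand in for PV units. Evidence on these cells is thin, including whether they contain PV, so she should stain before naming them.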